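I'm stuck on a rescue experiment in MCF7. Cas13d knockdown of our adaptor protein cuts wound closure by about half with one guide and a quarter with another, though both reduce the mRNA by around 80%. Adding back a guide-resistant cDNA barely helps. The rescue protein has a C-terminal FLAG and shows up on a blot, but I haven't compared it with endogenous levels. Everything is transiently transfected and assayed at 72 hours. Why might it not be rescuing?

My best bet is that part of the migration defect comes from off-target or collateral cleavage. Equal knockdown with unequal phenotypes points that way, and a resistant cDNA cannot fix it because the endogenous transcript still activates Cas13d. Blot the adaptor with both guides first, though, since equal mRNA loss can hide differences in protein or isoforms.

Next is patchy or excessive rescue expression. A band can come from a few overloaded cells, whereas closure reflects the whole sheet, and excess adaptor can split its partners into incomplete complexes. Stain for FLAG, compare levels using an antibody against the adaptor, and titrate the cDNA over a tenfold range at constant total DNA.

Third, the construct may not function. A C-terminal tag can block interactions, particularly a PDZ-binding motif, so try it untagged and confirm that it is the isoform MCF7 expresses.

The quickest discriminator is an siRNA against the 3′ UTR, with and without your cDNA. Normal closure despite equal protein loss implicates Cas13d, as does a defect that now rescues. A defect that still won't rescue points towards the construct or its delivery.

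Count cells in parallel, because MCF7 migrates slowly and reduced growth easily looks like poor closure. If things remain unclear, make a stable inducible rescue pool, set it to endogenous levels before knockdown, and use siRNA or CRISPRi.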